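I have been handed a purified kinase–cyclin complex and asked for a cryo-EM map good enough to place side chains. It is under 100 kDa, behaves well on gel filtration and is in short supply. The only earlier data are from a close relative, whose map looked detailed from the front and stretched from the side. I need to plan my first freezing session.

Most people would optimise ice in plain buffer and tilt if necessary. But that stretched map suggests preferred orientation, which gel filtration cannot predict. Tilting only partly restores coverage and thickens the effective ice, while detergent often needs several times more protein.

I will freeze at 0.4 mg/mL with and without 200 µM of the short, lysine-rich additive peptide resembling the start of cyclin B1. Support for it is thin, so I will compare 3D refinements from at least 500 movies each. Only broad views and unsmeared density justify my main collection.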